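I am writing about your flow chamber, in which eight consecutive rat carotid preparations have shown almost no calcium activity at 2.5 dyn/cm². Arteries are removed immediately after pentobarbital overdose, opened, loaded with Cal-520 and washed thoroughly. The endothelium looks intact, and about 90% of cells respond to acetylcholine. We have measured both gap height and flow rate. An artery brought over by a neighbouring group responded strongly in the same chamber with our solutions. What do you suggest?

I suggest killing the rats with CO2, as your pentobarbital product is my main suspect. Your neighbours' artery largely clears the chamber and solutions, leaving your animals or preparation. Some formulations can almost abolish the carotid flow response, even after thorough washing. Flow seems to make the endothelium release its own acetylcholine, so adding acetylcholine bypasses that step and the tissue looks healthy. Pentoject can do this, whereas Euthatal appears not to. The reason is uncertain, so any product needs checking against flow itself.

Ask the neighbours how they killed their rat, including the brand, dose and route if they used a drug. Then compare your product with a rising concentration of CO2 at the approved fill rate, confirming death by a method that spares the neck. Three or four rats per method should reveal a difference this large. Pair them by day, keep the same dissector, and record two minutes of baseline and five minutes at 2.5 dyn/cm², leaving acetylcholine until last. If CO2 restores the response, adopt it and keep the earlier data separate. If you must use pentobarbital, validate another brand the same way and record the batch.

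You can also expose the second carotid from each drug-free rat to your diluted euthanasia solution, with the pH corrected, then wash and test it. Loss of the response would support a direct effect without using extra animals.

If the neighbours use the same product in the same way, or CO2 doesn't help, look next at dissection and mounting. Have each group prepare one carotid from the same rat. If only theirs responds, copy their stretch, pinning and loading, and check that your tissue lies flat, with no pins or raised edge sheltering the field. Compare acetylcholine at 10 to 100 nM too, because a high concentration can hide partial damage.

If both of those arteries fail, prepare one of their rats yourself. Success would point to strain, age, sex or housing, and using their source is the practical fallback. Before discarding any silent preparation, step up to 5 and 10 dyn/cm² to see whether the response is absent or just has a higher threshold.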